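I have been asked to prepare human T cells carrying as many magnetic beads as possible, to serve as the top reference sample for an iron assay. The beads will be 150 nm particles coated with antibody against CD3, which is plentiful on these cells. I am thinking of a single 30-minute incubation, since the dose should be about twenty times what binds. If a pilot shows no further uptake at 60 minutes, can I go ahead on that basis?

Waiting longer doesn't test whether more beads would bind. T cells given 150 nm HMX beads can settle at half or even a third of their attainable load with just this sort of excess. Mine may behave similarly, so I should check before calling anything fully loaded.

I'll start a million cells in 100 µL of PBS plus 5% BSA with 16 µg of beads, at 4 °C for 30 minutes, mixing every ten. Then I'll spin, resuspend and repeat with 48 µg, followed by 16 µg each time. Spare tubes will let me measure washed-cell iron after every round and try a higher dose. I'll allow for four rounds, although my product might need more.

CD3-negative cells get the same treatment, so that I don't mistake rising background or clumped beads for progress. One large, long incubation might do equally well, but that is unsettled.

I'll make the reference from the schedule at which neither another round nor the higher dose raises the specific iron.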